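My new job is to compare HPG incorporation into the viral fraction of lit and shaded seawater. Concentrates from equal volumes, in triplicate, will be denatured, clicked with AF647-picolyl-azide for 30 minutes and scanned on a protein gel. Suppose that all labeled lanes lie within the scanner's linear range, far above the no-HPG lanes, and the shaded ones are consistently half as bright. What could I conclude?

Viral material and a short click make me think about detection limits. When faint objects are judged individually, incomplete labeling can push them into the noise and out of the count. That is the reason for giving virions six hours under argon in dilute dye before sorting.

On a gel, though, no individual particle has to pass a threshold. Each lane sums the dye from a vast number of proteins, and these sums would be well above background. Incomplete reaction under matched conditions would scale both treatments alike.

I could conclude that the shaded viral fraction contains about half as much incorporated HPG per volume of water. I will use the usual 30 minutes, subtract the no-HPG signal and report the ratio with its spread across replicates.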